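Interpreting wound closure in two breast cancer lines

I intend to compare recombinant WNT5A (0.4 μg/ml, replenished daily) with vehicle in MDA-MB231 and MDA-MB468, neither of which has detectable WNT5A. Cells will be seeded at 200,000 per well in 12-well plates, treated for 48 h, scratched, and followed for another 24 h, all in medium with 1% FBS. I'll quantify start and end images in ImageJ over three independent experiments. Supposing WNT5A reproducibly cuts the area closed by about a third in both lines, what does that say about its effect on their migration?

Your scratches can fill by division as well as movement, so it is worth asking whether slower growth could produce this result. In 1% FBS, both lines should divide slowly, and only the final 24 h contributes directly to filling the gap. Much of that division happens behind the edge. To explain a one-third reduction, division would have to supply at least a third of normal closure and be almost abolished by WNT5A. That is unlikely, although division may contribute somewhat more in the less motile MDA-MB468 cells.

The 48 h pretreatment could also leave treated wells less dense, which would slow closure. This would need an appreciable difference in confluence, which your starting images should reveal. Check that both groups have comparable, intact monolayers and similar scratch widths. A parallel cell count at 48 and 72 h would cheaply confirm that growth is similar.

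I would read the result as WNT5A reducing migration in both lines under these conditions. Report it as about one-third less wound closure over 24 h, since the assay does not separate speed from directionality or adhesion. The lack of endogenous WNT5A makes this a clean test of adding the ligand, though it does not establish an effect on invasion.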